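When two things can sustain one result, taking either away may seem to do nothing.

Non-replicating HIV particles, once opened, normally need the capsid stabiliser IP6 to make DNA. If they are opened with too little pore-forming peptide, they manage without it, possibly because remnants of membrane support the core. The DNA yield then understates the requirement.

Likewise, a protein may grip DNA almost as tightly after a methyl group it uses has been removed, probably because the complex settles into another arrangement. Affinity alone makes the group look irrelevant, even though it normally contributes.

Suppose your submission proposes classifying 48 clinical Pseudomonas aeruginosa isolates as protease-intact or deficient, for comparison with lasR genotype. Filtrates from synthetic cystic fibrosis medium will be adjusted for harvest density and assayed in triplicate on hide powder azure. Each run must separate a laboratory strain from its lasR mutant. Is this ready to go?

Dye release doesn't say which enzyme did the cutting, so surviving activities could conceal absent ones. LasR-regulated proteases are your IP6 or methyl group, and other proteases might be the hidden support, though this is conjecture. Your count of deficient isolates would come out low.

We would ask for a revision. Hide powder can make clinical lasR mutants look intact, and success with a laboratory pair doesn't validate it for them. Classify by skim milk clearing (30 µL per disk, 16 hours, 37°C) together with Elastin-Congo Red digestion. Add clinical parent and mutant pairs if possible, and set thresholds between proficient and deficient controls, blind to isolate genotype. When both assays are low, record a deficiency whatever hide shows.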